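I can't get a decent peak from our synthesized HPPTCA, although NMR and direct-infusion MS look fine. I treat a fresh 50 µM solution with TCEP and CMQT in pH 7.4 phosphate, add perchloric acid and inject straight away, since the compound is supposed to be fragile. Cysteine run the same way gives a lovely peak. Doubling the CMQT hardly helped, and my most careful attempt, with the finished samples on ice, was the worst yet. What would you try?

Let the finished, acidified sample stand for about five hours at room temperature before injecting. My best bet is that you're injecting before the derivative has formed. Cysteine labels within minutes at pH 7.4, but HPPTCA's sulfur is tied up in a thiazolidine ring. Acid probably opens that ring slowly, letting leftover CMQT trap it, which would explain why extra CMQT barely helps and ice makes things worse. Don't chill, neutralize or remove excess CMQT during the wait. The derivative is stable for about two days. It's the unlabelled stock that is fragile, so keep that dark at 4 °C and use it within four hours.

To confirm the timing, keep one preparation at room temperature, protected from light, and inject hourly for six hours and again the next day. Watch the whole chromatogram near 355 nm, with a reagent blank and cysteine for comparison. On C18, expect a separate peak growing ahead of cysteine. Inject both samples and calibrators on its plateau. Remember that a chilled autosampler will slow things just as ice does.

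If nothing grows, check that the mixture is strongly acidic with ample label (10 µL each of 0.1 M CMQT and 3 M perchloric acid in 125 µL total), then try the hold at 37 °C with a new time course. Should the product coelute with labelled cysteine, you may simply be trapping cysteine released from the adduct, which won't be selective in real samples. Run a wider gradient once too, since the product could be hiding in the front or under excess reagent.

Failing that, 50 µM should be visible underivatized by its own absorbance around 330 nm. Run pyridoxal phosphate alongside to recognize breakdown.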